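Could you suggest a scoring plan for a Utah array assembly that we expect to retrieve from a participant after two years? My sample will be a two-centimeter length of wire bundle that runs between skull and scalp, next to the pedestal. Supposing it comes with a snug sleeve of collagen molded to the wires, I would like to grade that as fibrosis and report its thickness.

Yes, grade it as fibrosis. The origin of collagen is in doubt on the electrode tips, which can leave human cortex covered in native pia. Your segment lies outside the skull, away from the pia, and a sleeve molded to it there formed after implantation. You have no need to compare vessels with cortical photographs.

Fix the segment with its sleeve intact, cut evenly spaced cross-sections and stain with Masson's trichrome. Measure perpendicular to the bundle at several positions per section, and report the median and range as fibrous capsule thickness.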